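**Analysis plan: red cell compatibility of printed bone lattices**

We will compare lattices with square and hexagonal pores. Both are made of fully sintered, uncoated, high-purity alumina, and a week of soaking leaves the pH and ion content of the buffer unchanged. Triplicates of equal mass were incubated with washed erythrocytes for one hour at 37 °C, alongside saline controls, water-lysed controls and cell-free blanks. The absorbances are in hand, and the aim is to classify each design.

We will classify both designs from the existing one-hour readings. An additional 24-hour incubation with its own controls is needed when a scaffold dissolves or exchanges ions, because lysis can then build up after an early pass. These alumina lattices leave their buffer unchanged for a week, so that concern does not apply.

Using blank-subtracted absorbances, we will compute percent hemolysis as 100 × (lattice − saline control)/(lysed control − saline control). Means below 2% will be called non-hemolytic and those above 5% hemolytic, with the spread and incubation time stated.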